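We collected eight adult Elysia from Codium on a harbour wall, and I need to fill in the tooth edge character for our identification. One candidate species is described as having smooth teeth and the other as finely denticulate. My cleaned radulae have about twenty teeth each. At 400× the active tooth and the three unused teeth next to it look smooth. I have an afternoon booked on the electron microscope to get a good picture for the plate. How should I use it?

Use it to start surveying both limbs of each radula, and book more time if needed. You have seen only a fifth of the teeth, with optics that can miss fine denticles. Even a truly smooth active tooth can share a radula with denticulate older teeth.

Mount the radulae on their sides, take overviews and number each way from the active tooth. Scan the whole edge of every mature tooth you can reach, including all the descending ones, however uniform the first few seem. Log position and damage, and call each edge denticulate, smooth after tilting, or unscorable if dirty, concealed or broken.

Report how many scorable teeth bear denticles per limb and slug. One clear example shows that the slug produces them. For a mixture, enter "smooth or finely denticulate within one radula" and put both states, with positions, on your plate. A smooth entry needs both limbs free of denticles, with coverage and resolution stated.

Mixtures are poorly studied, so compare all eight animals before blaming wear. Check how the published smooth score was obtained, and base the identification also on tooth tips, pericardium, dorsal sinuses, reproductive anatomy and DNA.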